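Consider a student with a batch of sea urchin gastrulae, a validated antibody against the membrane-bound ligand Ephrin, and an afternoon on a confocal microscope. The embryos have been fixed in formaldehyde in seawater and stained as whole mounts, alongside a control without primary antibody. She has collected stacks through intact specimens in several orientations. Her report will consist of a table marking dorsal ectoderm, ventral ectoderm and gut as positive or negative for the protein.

Whether a fixative is adequate depends on what will be read from the image. Routine fixation misleads when the question is where Ephrin lies on a cell or how far it extends from the epithelium. Most of the signal lies on cytonemes, thin actin-containing projections that reach up to 15 µm into the blastocoel. Ordinary formaldehyde and cold methanol both lose them while leaving convincing ectodermal staining. Such questions call for 20 minutes in formaldehyde made up in PEM, a buffer of PIPES, EGTA and magnesium.

This student's table, however, records only which tissues are positive. The correct tissue still stains after routine fixation, so she should score the stacks she has.

She first orients each embryo by its anatomy. She then compares each tissue with the same region in the control, using identical imaging settings, and marks it positive if staining consistently exceeds background across embryos. Ventral ectoderm lacks Ephrin and provides an internal check on specificity. The completed table answers her question, and no new preparation is needed.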